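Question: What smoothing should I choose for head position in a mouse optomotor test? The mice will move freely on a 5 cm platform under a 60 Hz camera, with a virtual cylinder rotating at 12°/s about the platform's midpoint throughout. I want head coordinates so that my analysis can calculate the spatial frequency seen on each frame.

Best answer: With a tracked animal in a virtual scene, first ask whether your estimate feeds back into what it sees. If so, display and animal can drive each other into oscillation. A cylinder that recenters rapidly on the head can startle a mouse, probably because expanding stripes seem to loom, and the resulting jerk moves it again. Those rigs need deliberately sluggish recentering, adjusted on live behavior.

Your cylinder stays on the platform's midpoint, though, and the coordinates go only into analysis. No filter you pick can affect the mouse.

Just smooth for tracker noise in the ordinary way. Discard failed detections, use the shortest symmetric window that removes jitter without flattening real movements, and check it against recorded video. Then calculate spatial frequency from those positions.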